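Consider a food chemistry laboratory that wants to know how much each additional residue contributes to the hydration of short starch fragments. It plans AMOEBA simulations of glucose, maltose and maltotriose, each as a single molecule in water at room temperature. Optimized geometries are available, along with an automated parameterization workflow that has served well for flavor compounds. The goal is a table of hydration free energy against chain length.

The decisive choice is to keep the oxygen quadrupoles at their full gas-phase values. Routine workflows reduce those on hydroxyls to 0.6–0.7, an adjustment fitted to small alcohols. At 0.7, expect to lose about 1 kcal/mol of favorable hydration per hydroxyl, or 3 per added residue, which distorts the very trend being sought. With the routine factors, glucose itself ends up about 4–6 kcal/mol above the conventional experimental value.

1. Derive the multipoles in Poltype2. The expectations here assume grid-based distributed multipole analysis and need rechecking with other schemes.
2. Leave oxygen quadrupoles at 100%, and introduce no hydrogen scaling.
3. Inspect the final file against the unscaled multipoles. If the workflow applied 0.7, divide all components of each affected quadrupole by 0.7.
4. Obtain the free energy of switching off each interaction, and form ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water). Use three replicates for the uncertainty, since bootstrapping understates it.
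5. Weight glucose as 36% α and 64% β, then compare it with −25.5 kcal/mol. Expect β alone near −26.
6. Check other properties, because glucose's low vapor pressure makes that reference uncertain. Glucose should form about 11 hydrogen bonds to water, counting donor–acceptor distances within 3.5 Å and angles above 145°. Expect donor lifetimes around 8 ps, which is somewhat long for α, and finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Hydration-shell structure is too insensitive to guide the choice.
7. Validate the α1→4 torsions of maltose and maltotriose separately against NMR estimates, as full quadrupoles leave them displaced.

The benefit should not be assumed above about 0.5 mol/kg. In a 4 mol/kg syrup, expect diffusion roughly fivefold too slow, about twice the discrepancy at 0.7. Sugars outside this family are untested, so run both 0.7 and 1.0 and judge against independent data. Small alcohols should keep their scaling.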